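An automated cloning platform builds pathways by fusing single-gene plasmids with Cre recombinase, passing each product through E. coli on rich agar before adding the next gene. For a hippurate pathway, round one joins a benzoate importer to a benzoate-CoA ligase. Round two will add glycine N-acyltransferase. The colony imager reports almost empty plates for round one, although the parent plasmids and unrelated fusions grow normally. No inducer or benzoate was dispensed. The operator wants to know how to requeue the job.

The usual response is to repeat the smallest fusion with more DNA, which assumes that correct products are viable. Yet correct colonies equal cells transformed with the correct product multiplied by their probability of growing. If that probability approaches zero, extra DNA achieves little.

Growth requires free CoA, which equals total CoA minus the portion held in thioesters. Promoter leak supplies some importer and ligase, while rich agar probably supplies traces of substrate. E. coli has no pathway for consuming benzoyl-CoA, so the held portion can climb toward the small total. Preventing this requires only that release keep pace with formation, a low bar even for a poor enzyme.

It follows that the order should change. Fuse the ligase with the acyltransferase, which frees CoA using the host's glycine, and add the importer last. Apply that rule to all queued intermediates, then verify that the final clones still import and activate benzoate.

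CoA trapping is a likely but unproven explanation, and this particular consumer needs testing. Running both orders side by side will show whether it helps.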